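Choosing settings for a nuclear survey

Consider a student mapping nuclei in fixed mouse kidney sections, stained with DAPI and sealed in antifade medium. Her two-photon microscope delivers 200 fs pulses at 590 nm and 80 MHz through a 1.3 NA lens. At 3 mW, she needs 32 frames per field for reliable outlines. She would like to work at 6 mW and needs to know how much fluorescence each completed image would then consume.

A cubic bleaching law predicts twice the cost, but it is an unsafe default for DNA stains. For DAPI prepared this way, provisionally take a bleaching exponent b between 1 and 2 and a signal exponent s of 1.7. Multiplying power by r multiplies fading rate by r^b and bleaching at equal photon counts by r^(b−s). Doubling therefore fades nuclei 2–4 times faster, yet about ten frames suffice, costing 0.6–1.2 times as much. Plan on 1.2. As the evidence is limited, compare fading rate divided by signal on fresh fields at three powers first.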